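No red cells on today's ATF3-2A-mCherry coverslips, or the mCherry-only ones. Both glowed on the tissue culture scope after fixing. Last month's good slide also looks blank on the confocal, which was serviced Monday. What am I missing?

The confocal is almost certainly the problem, most likely a setting or light path left changed after Monday's service. Your coverslips glowed after fixation and a previously good slide is also blank, so don't repeat the transfection.

Put on the mCherry-only coverslip, focus in transmitted light, and look through the eyepieces with the epifluorescence lamp. If you see red cells, leave one centred and switch to scanning. Then try DAPI or another channel you know should give a signal.

If only red is missing, check that the 561 nm laser (or your 543 or 594 line) is on, warmed up and set above zero. Make sure the main dichroic matches it and that the detector is enabled, collecting roughly 580 to 650 nm for 561 excitation. Build the channel from scratch, since saved configurations may no longer match the hardware. A quick way to separate excitation from detection is to scan with only that laser and the transmitted light detector. An image means the laser reaches the sample, which points to the emission filters or fluorescence detector. No image, when another laser gives one, points to the laser or its coupling.

If every channel is blank, check that the port selector sends light to the scan head, the shutter is open and no safety interlock is tripped. On an inverted stand, a condenser arm left tilted back can block the lasers.

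If the settings look right, open the pinhole fully and raise the gain at modest laser power. Some brightening is normal, but going from nothing at 1 Airy unit to a strong image suggests pinhole misalignment. That or a dead laser line needs the facility manager or engineer, so send them your results and ask whether anyone has imaged red since Monday.

Keep the coverslips dark at 4°C and use a widefield scope if you need images today. If they're also blank through the confocal eyepieces, recheck them on the tissue culture scope to confirm they survived mounting.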